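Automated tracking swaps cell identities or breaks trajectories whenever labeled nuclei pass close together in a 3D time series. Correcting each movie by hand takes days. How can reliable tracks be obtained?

Start with segmentation, because these errors usually arise when two touching nuclei are detected as one. Overlay the detections on about twenty failures. Merged or missing objects implicate detection, while correct objects joined wrongly implicate sampling or linking.

1. Separate the nuclei with StarDist 3D or Cellpose, accounting for voxel anisotropy. If necessary, train on crowded crops from your own movies.
2. Check the sampling. Nuclei should move less than half the distance to their nearest neighbor between frames and span at least four or five z planes. Trade field size or exposure for speed.
3. Tune the linking. In TrackMate, use the LAP tracker for irregular motion or the Kalman tracker for persistent motion. Set the search radius just above the largest real step, allow gaps of two frames, and disable merging. With LAP, penalize size and intensity changes, and allow splitting only if cells divide.
4. If crowding still defeats it, try Ultrack, which uses consistency over time to choose among candidate segmentations.
5. Review only suspicious events, such as interior track endings, jumps and sudden volume doubling.

Use a movie you have already corrected to score each change, then confirm the settings on another before batch processing. If you cannot distinguish the nuclei by eye, cut those tracks at the encounter and use sparser labeling or a mosaic second color next time.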